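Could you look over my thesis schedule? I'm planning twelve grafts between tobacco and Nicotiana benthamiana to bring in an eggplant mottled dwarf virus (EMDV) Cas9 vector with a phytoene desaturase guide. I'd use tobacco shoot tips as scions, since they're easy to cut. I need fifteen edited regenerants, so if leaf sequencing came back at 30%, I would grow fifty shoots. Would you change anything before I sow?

I'd change two things. First, turn the grafts over, so that N. benthamiana grows on a tobacco rootstock. Your planned tobacco scions would survive well, but rootstock leaves get around three times as much editing. Give the unions seven days to heal, then inoculate the N. benthamiana leaves.

Second, enlarge the culture. The share of edited shoots runs at roughly half the leaf figure, so at 30% your fifty would yield only seven or eight. Sequence the rootstock leaves, and if they do read 30%, regenerate at least a hundred shoots.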